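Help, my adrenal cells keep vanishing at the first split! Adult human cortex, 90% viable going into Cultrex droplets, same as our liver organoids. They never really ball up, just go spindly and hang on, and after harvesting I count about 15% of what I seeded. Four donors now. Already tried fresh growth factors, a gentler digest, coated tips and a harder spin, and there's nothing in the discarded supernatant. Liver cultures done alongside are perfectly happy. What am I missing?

I suspect the droplets themselves. Unlike liver duct cells, adult cortical cells divide little and form balls by aggregating, which gel probably hinders. Embedded, they tend to attach, go spindly and get lost at the split.

For the next donor, skip the Cultrex and seed about 30,000 cells per well in low-attachment 24-well plates, bought or coated with 1.6% Pluronic F-127 in PBS for two hours and washed twice. Include WNT3A, which liver expansion medium often lacks, alongside R-spondin1, EGF and FGF2, 7 and 10, with 5 µM Y-27632. Feed every three days, retaining the aggregates. Expect floating balls within a week, and use them by passage three, after which growth slows.

Your missing cells may still be on the plate. Look at a harvested well under the microscope, then add TrypLE for 5 to 10 minutes at 37°C and count what comes off.

- If you recover plenty, attachment is the problem. Move them into suspension.
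- If the plate is bare, they may be dying gradually. Run live/dead stains on days 1, 3 and 7, seed small fragments, and delay splitting until you see growth.
- If they're alive until harvest, look for a hazy gel layer above the pellet that is trapping them, and extend cold recovery to 45 minutes.

If you need a matrix, some may work, so embed a spare aliquot of aggregates over a cell-free gel layer and compare recovery after splitting.

Stain the spindly cells for SF-1 before expanding them, as they could be fibroblasts, and check that red cells aren't inflating your starting count.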